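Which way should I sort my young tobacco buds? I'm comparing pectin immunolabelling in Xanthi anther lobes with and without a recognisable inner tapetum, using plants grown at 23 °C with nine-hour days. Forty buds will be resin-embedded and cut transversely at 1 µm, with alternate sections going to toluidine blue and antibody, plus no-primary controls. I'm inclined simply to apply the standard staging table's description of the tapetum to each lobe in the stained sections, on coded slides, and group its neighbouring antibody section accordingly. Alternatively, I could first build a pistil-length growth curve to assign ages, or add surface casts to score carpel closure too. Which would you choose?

The groups are defined by whether a lobe has a recognisable inner tapetum, and a 1 µm resin section stained with toluidine blue should show that directly. Cell position, shape and dense cytoplasm distinguish the layer on the connective side of the sporogenous tissue. The antibody section lies only a micrometre away, well within one cell's thickness, so the classification and the labelling will largely concern the same cells.

My first hesitation is that a standard table may come from another cultivar or growing regime. Xanthi at 23 °C with nine-hour days could reach a given anatomical state at a different bud size or age. That would matter if you were using the table's lengths to predict what was inside. You are borrowing only its description of the tissue and then looking at the tissue, so a shifted timetable does not put lobes in the wrong group.

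A pistil-length curve would give you an estimated age, from which you would still have to infer the tapetum's condition. It would also assign one value to a whole bud, although lobes near the transition may differ. Surface casts of carpel closure would describe a different organ, with the same limitation and extra handling. If either disagreed with a clear stained section, I would believe the section, so neither would change the sorting.

The tapetum differentiates gradually, so some lobes will be borderline. That is a risk of blurring the contrast, but an external clock cannot resolve it. The more serious possibility would be letting the pectin signal influence those calls, and scoring coded toluidine blue slides keeps the grouping separate from the antibody result. The no-primary controls, meanwhile, address background from the tissue and detection reagents. Lobes with a tapetum will tend to be older, but that is inherent in the developmental comparison you want to make.

I would sort them the way you are already inclined to, lobe by lobe from the coded stained sections, and leave out both the growth curve and the casts.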